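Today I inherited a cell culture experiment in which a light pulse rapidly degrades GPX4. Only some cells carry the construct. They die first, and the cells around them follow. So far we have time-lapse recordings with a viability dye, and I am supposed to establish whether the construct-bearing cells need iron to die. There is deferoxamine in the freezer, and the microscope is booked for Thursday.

My chelator has to get inside those cells. Deferoxamine barely crosses membranes, so it could halt the spread yet leave them dying, and I might wrongly dismiss iron. Loading it for hours would not solve that.

I will use membrane-permeable 2,2′-bipyridyl at 100 µM, present from before the pulse onward, against matched DMSO. I will mark expressing cells beforehand and count them apart from their neighbors. Their rescue would support an iron requirement. Since findings vary between labs, I will check both chelators side by side, with unlit bipyridyl wells for toxicity.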